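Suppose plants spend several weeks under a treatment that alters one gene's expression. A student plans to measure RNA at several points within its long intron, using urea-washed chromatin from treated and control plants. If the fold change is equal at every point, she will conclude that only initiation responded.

**Would that follow?**

No. Chromatin can lack faster splicing's expected slope, possibly through retaining slowly degraded lariats.

**What should she add?**

She should tile total RNA too and fit both with S(x) = F[(L − x)/v + 1/ks + fx/kd]. F, v, ks and kd describe initiation, elongation, splicing and lariat degradation, x is position and L length. The lariat fraction f is fitted for chromatin and 1 otherwise.

**What comes first?**

She should inspect control total RNA, calibrated against genomic DNA. If it declines 5' to 3', degradation outpaces elongation, and at unchanged speeds a 3'-rising treated/control total RNA ratio means slower splicing.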